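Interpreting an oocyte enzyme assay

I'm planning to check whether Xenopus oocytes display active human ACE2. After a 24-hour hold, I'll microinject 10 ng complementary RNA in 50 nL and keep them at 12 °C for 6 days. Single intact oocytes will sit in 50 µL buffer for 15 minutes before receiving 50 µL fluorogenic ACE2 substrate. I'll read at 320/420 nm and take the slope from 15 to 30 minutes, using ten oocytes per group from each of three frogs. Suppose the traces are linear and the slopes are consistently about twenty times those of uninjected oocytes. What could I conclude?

The uninjected oocytes account for spontaneous substrate breakdown and the oocyte's own peptidases, so a twentyfold increase after injecting ACE2 RNA points to the encoded enzyme. Six days is a reasonable time for a membrane protein to accumulate, even at 12 °C, and linear traces mean that your slopes are usable rates.

What matters for the word "display" is where cleavage happens. The usual ACE2 substrates are quenched peptides that cross membranes poorly, so an intact oocyte reports on enzyme exposed to the bath. Could that be ACE2 leaking from damaged cells? The injection wounds will have had six days to heal, and newly made ACE2 is anchored in membranes, so it would not readily diffuse out. Occasional damage would give scattered high readings, while continuing release into the well would make the traces curve upward. Neither fits steady rates that are consistently high in oocytes from three frogs, so leakage is not a credible explanation for this signal.

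Report the background-subtracted slopes and fold increase for each frog, treating the three frogs as your biological replicates and the ten oocytes as measurements within each.

With those results, you could conclude that the injected oocytes express catalytically active human ACE2 at their surface, giving about twenty times the background rate of substrate cleavage under your assay conditions.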